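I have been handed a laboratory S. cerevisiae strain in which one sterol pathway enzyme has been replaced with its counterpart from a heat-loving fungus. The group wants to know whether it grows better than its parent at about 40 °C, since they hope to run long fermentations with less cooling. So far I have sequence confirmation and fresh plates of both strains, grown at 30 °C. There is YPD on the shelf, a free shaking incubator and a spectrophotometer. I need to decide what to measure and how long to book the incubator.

My first thought is one overnight growth curve, but that could miss a real benefit. Strains can look alike for a day or two after leaving 30 °C and separate only later. Perhaps both start out living on enzymes and lipids made in the cool, although that explanation is untested. Inherited material falls to roughly 1/2^n after n doublings, so trimming the first hours would remove little, and leaving a saturated flask longer would add few doublings. I need repeated transfers, which means booking at least a week.

1. I will check that the parent is impaired but still grows at 40 °C, and hold that within 0.5 °C. Much hotter, other enzymes may fail and hide the benefit.
2. I will preculture five colonies per strain in YPD at 30 °C, keeping each as its own lineage.
3. Each goes into 20 mL of YPD at OD600 0.1, shaking at 200 rpm at 40 °C.
4. Every 24 hours I will record OD600 and restart at 0.1 in fresh medium. The transfer volume is 0.1 × 20 mL / measured OD600.
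5. I will run seven passages even if the first two show nothing. Evidence on the length of the delay is thin, so I will plot every passage and extend the series if either strain is still drifting.
6. I am fixing the analysis window now as the final three passages, once densities are stable. Successive passages are not independent, so I will average them within each lineage and compare strains with a two-sided Welch's t-test.

I will believe a lead that persists across passages and lineages. If one lineage jumps suddenly, I will suspect a mutation and repeat with independent transformants. A parallel series at 30 °C will show whether the benefit is specific to heat. Daily density mixes lag, rate and yield, so if the group wants a rate, I will record a curve during a late passage.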